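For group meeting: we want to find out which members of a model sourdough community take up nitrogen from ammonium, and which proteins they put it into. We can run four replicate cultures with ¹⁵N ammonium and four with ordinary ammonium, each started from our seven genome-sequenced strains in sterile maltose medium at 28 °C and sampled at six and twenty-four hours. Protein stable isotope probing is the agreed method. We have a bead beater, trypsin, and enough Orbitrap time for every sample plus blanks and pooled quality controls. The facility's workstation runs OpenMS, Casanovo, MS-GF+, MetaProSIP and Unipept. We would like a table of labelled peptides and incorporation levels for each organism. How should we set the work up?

With all seven genomes in hand, we can search a small, well-matched database using MS-GF+. Casanovo would add sequencing errors without filling an obvious gap, and Unipept's public taxonomy would be less specific than our own sequences. Related strains will share peptides, but we can assign organisms from the unique ones. Instrument time covers everything, and the blanks should reveal carryover.

What could run short is unlabelled peptide in the ¹⁵N cultures. MetaProSIP starts from an identified sequence and then examines its isotope pattern, while an ordinary search recognises mainly the light form. After five doublings, only about 3% of an organism's protein would date from the inoculum, and newly induced proteins might have no light form at all. If we searched each labelled run alone, the strongest ammonium users could vanish from the table, especially at twenty-four hours. We cannot predict how severe that would be, but a fixed ¹⁵N search would not solve it, because partial labelling spreads the masses. Our ordinary-ammonium cultures can supply the missing identities, since light and heavy forms elute almost together.

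At the other extreme, plentiful amino acids in the medium could dilute the label, but low incorporation would then be a real result under these conditions. Given time, labelled metabolites will also pass between strains, so late labelling shows ammonium-derived nitrogen without proving direct uptake. The six-hour samples should help us interpret that.

We will run the cultures as planned, digest all sixteen samples alike and inject time-matched light and heavy samples next to each other. We will search against the seven proteomes plus contaminants at 1% FDR, then align retention times in OpenMS and transfer the light-culture identifications to the labelled runs before MetaProSIP. Our table will list organism-unique peptides, their proteins, ¹⁵N enrichment and labelled fraction by replicate and time, with the ordinary cultures setting the baseline.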